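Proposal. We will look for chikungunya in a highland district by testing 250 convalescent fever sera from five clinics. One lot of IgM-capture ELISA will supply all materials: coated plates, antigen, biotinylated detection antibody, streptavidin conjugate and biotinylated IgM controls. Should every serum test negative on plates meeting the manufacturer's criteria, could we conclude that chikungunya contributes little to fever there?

Review. This would be a claim of absence, supported by controls that test only part of the detector. Faults in the remaining part produce an empty result and no warning.

Here the untested part is the antigen and detection antibody, since biotinylated IgM binds the conjugate unaided. Failure of either would give zero cases even during an epidemic, and all five clinics would agree because they share a lot.

The conclusion requires an independent, confirmed chikungunya IgM serum that reads positive in every run contributing negatives. Please specify a consistently weak one, together with a negative serum, and qualify the lot beforehand on 8 to 10 known sera of graded strength. Treat any plate without that evidence as unverified, and retest its samples beside known positives before drawing conclusions about the district.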